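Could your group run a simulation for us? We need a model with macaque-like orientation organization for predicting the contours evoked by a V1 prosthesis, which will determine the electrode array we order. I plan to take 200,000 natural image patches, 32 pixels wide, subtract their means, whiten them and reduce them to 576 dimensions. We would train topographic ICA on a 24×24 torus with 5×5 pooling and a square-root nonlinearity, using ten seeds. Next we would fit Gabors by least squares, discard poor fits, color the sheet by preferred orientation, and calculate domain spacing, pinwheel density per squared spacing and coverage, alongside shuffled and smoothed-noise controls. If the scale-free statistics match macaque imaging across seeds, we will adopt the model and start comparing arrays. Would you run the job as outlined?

The model will be asked what someone sees when an electrode fires, so I have weighed the plan against that use.

The training recipe is reasonable. Whitening and dimension reduction should yield Gabor-like filters, and pooling should group similar orientations. A 24×24 sheet holds few domains, and discarded fits leave holes, so pinwheel counts will be noisy, but ten seeds should reveal serious instability. Smoothed noise can also produce realistic pinwheel densities, which your control will expose.

Now consider the neurons around an electrode. A pulse recruits them together, and in macaque V1 their receptive fields overlap in one small part of visual space. The resulting phosphene appears there, and moving the electrode shifts it predictably. A contour across several electrodes therefore depends heavily on retinotopy, with orientation preference potentially refining its shape.

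Your model's units have no such guaranteed arrangement. Topographic ICA groups filters whose response energies covary, so position, orientation and spatial frequency compete for the same two sheet dimensions. Position is often locally correlated, but can fold or jump, and a torus cannot map smoothly and one-to-one onto a flat visual field. Crossing one orientation domain may also carry you across much of the image patch, whereas real cortex cycles through orientations while receptive fields still largely overlap. Your orientation statistics could all pass even if receptive field centers were scrambled. You could then order an array whose apparent advantage comes from the model's distorted geometry.

I would not run it with the current adoption rule, and would make two changes. First, anchor receptive fields to an explicit retinotopic map on a sheet without wraparound, scaled to macaque domain spacing and cortical magnification at the implant site. Second, require the fitted Gabor centers to show realistic progression and scatter per orientation cycle before comparing arrays. I am quite confident that orientation statistics alone risk approving an unsuitable model, though less sure how much the array ranking would change.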